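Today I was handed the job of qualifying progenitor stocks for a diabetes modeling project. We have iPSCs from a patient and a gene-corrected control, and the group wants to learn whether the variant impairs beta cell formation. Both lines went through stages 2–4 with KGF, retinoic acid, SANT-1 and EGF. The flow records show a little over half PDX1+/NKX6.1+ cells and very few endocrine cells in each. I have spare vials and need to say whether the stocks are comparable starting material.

Above all, I need to measure CDX2 inside the PDX1+/NKX6.1+ population of each stock. I see no BMP inhibitor in the recipe, so those cells could be carrying an intestinal program that goes with very weak endocrine induction. If that differs between batches, we might blame the variant for a culture problem. Matching double-positive percentages cannot exclude it, and neither can the scarcity of early endocrine cells.

I will stain the three markers together, using definitive endoderm as my negative. Then I will plot CDX2 against NKX6.1 and calculate triple-positive cells over all PDX1+/NKX6.1+ cells. I won't judge by total CDX2, because a productive culture may have plenty outside the NKX6.1+ population.

I want numerous progenitors that mostly lack CDX2. There is no validated pass mark, so I will have to build one for each line against its eventual C-peptide+/NKX6.1+ yield.

If the overlap is large, I will remake both stocks with 50 ng/mL Noggin present throughout stages 2, 3 and 4. I need CDX2 to drop and PDX1/NKX6.1 to be preserved, and I shouldn't expect a shorter course to deliver both. Noggin in stage 2 can cost progenitors, so I will check the lines separately.

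Even a clean stain won't qualify a stock. Giving 100 nM LDN193189 just during stage 2 can produce the same profile as sustained Noggin without improving endocrine differentiation, and it is unclear whether the compound or the timing explains that. Every candidate therefore goes through the same induction beside our original recipe. I will measure NEUROD1 and NKX2.2 at about three days and base approval on C-peptide/NKX6.1.

My report should say that the Noggin evidence is thin and that CDX2 is a warning sign with no proven causal role. A stock that fails might respond to other induction cues, and passing will not establish maturity or performance after transplantation.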